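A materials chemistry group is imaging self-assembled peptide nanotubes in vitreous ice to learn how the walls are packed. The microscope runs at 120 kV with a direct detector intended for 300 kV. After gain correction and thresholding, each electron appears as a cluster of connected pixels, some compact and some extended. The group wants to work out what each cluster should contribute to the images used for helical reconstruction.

Suppose an electron deposits charge Q around its entry point x, then further charge q a displacement d away, probably by backscattering. The centroid is x + qd/(Q + q). For compact clusters the error is small, so sub-pixel centroids serve well. For extended clusters, even a weak tail shifts the centroid, while the brightest pixel tends to remain near x.

Any single point, however, has Fourier amplitude one at every frequency. When its position is uncertain, its high-frequency signal fades but its noise remains at full strength. A count spread over the footprint has a transform that falls with frequency, reducing its weight where it is least reliable.

Therefore, add 1/N to each pixel of an N-pixel cluster when N is at least five, and use centroids otherwise.

This argument does not prove that equal shares or five pixels are optimal, and experience covers one detector model. Reconstruct each cluster size with equal counts and identical segments and alignments, and switch rules where half-map Fourier shell correlation deteriorates sharply. Compare the three placements for the extended clusters, then reprocess from motion correction.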